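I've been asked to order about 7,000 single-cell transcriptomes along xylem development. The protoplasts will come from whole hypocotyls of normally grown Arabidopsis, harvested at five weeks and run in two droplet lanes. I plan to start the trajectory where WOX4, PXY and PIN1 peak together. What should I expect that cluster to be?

I'm letting a few genes name a cell type, which goes wrong when some other population in the sample shares them. In fly larvae, a genetic switch meant for neurons that release the transmitter GABA also works in insulin-producing cells, whose effects can then be miscredited.

In debarked poplar, the other population can be ray parenchyma. This endpoint can rank highest for my three genes and even pass for cambium by in situ hybridization. Labs' results vary, so there I would check against microdissected ray, vessel and fiber transcriptomes before assigning direction.

But that mistake requires rays, and normally grown Arabidopsis has none. I expect the cluster to be cambial, and I'll root the trajectory there as planned.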